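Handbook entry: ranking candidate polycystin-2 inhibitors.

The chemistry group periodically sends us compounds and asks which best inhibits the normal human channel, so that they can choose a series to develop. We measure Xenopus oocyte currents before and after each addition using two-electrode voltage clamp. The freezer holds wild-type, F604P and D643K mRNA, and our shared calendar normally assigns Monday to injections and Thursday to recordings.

1. **Inject 90 ng of wild-type mRNA and record the following Monday.** Current can be measurable on day 7 despite being undetectable on days 3–5. On Thursday you would be testing compounds against background.
2. **Base the ranking on wild type.** Gain-of-function F604P is convenient, but polycystin-1 can lower its inward current while roughly doubling wild-type current. Drug responses cannot be assumed to transfer either.
3. **Prepare spare cells and run a pilot.** Only one laboratory's experience supports this timing, so try 30–120 ng and confirm that healthy cells clearly exceed equally old water controls.
4. **Establish whose current it is.** Week-old oocytes can develop currents of their own. An equal amount of dominant-negative D643K mRNA should suppress the signal without altering background when injected separately.
5. **Use buffered 100 mM NaCl without added calcium.** Calcium at 2 mM shrinks the signal available for measuring inhibition.
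6. **Treat water controls with each compound too.** This accounts for effects on endogenous channels. Subtract the matching background, calculate inhibition as 1 − I(compound)/I(baseline), and fit concentration–response curves to rank potency.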